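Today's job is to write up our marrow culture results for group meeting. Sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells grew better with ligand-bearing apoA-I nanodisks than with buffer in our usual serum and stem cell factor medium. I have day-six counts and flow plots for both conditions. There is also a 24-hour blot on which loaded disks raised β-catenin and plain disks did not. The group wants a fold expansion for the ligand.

Plain disks appear on the blot, but nobody counted cells grown with them. That matters because they can boost total and LSK numbers while β-catenin looks unchanged. One pathway at one day tells me little about six days of growth. Nor can I lean on HDL suppressing progenitors in mice or after LDL stimulation, where it may just be reversing a cholesterol-driven response.

For now, I will label the result as the effect of the whole formulation. Then I will repeat the culture with buffer, plain disks and loaded disks side by side. Both disk preparations need identical lipids and equal lipid and apoA-I doses, with detergent carryover and feeding matched everywhere.

Multiplying live cells by their LSK fraction will give absolute LSK number. For that and the total, I will calculate plain/buffer and loaded/plain within each sort, then run paired comparisons across sorts. Only loaded/plain measures what the ligand adds.

Support for the carrier effect is still limited, so a six-day dose series of plain disks will show how much it matters here.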